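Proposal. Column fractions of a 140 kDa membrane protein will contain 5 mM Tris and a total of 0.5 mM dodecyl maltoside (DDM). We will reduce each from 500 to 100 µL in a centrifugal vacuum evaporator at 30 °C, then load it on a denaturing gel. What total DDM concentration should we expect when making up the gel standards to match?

Review. Unfolding during warm concentration is the obvious concern, but these samples will be denatured anyway.

Multiplying by the volume reduction assumes that an additive stays behind, which often fails in filtration. There, DDM retention depends on the device and starting concentration, and comparing micelle mass with cutoff misleads. Dilute DDM passes 50 kDa polyethersulfone, while accumulating on 50 kDa cellulose and 30 kDa polyethersulfone.

That uncertainty requires a membrane and a filtrate to carry detergent away. An evaporator has neither, and DDM is not volatile. Simple multiplication is therefore right. Expect 0.5 × 5 = 2.5 mM total DDM, and make up the standards at that concentration.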